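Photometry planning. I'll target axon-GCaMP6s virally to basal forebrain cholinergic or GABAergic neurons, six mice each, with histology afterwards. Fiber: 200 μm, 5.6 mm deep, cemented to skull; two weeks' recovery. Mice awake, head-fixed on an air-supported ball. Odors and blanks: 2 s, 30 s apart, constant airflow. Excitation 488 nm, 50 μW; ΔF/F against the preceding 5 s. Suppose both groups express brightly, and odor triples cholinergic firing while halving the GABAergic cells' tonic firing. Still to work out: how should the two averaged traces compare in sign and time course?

I start from what the fiber collects, which is summed fluorescence from labeled processes near its tip, tracking calcium smoothed over roughly a second or two by GCaMP6s. Tonic firing holds that fluorescence above its floor, so the preceding 5 s contains activity that can be lost. A fall in firing should therefore give negative ΔF/F.

Could saturation hide that fall? Very fast-firing cells may sit on the flatter part of the indicator's response curve, but erasing the dip would require most of the signal to stay saturated even at half the rate. In a mixed GABAergic population, I'd expect some compression at most.

Then I wonder what I'd see if firing didn't change at all. Mice may run when odor arrives, and movement or accompanying blood volume changes could produce a small deflection that blanks wouldn't fully reproduce. But the head is fixed, the fiber is cemented, and the signal is pooled over many processes. I'd roughly expect artifacts around a percent or less, against several percent or more from these large rate changes with bright expression. They should also be similar in both groups, so they are unlikely to create or reverse opposite responses.

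I expect the cholinergic average to go positive and the GABAergic average to go negative, with blanks nearly flat. If the firing changes last through the odor, the cholinergic trace should start rising within a few hundred milliseconds, peak near odor offset and decay over several seconds. The GABAergic trace should sag as calcium clears and the indicator unbinds, reach its minimum around offset or slightly later, and recover over a few seconds. The dip will probably be shallower and may look more gradual, although neither amplitude will scale exactly with firing. Both should be back at baseline well before the next trial.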